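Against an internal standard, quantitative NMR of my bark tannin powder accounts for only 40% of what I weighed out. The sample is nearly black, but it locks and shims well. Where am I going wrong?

You may be doing nothing wrong. Most likely much of the powder is large, oxidised or aggregated tannin, whose signals are so broad that they disappear into the baseline. Bound iron and radicals make this worse, and a good lock and shim won't reveal it. Try a fourfold dilution in DMSO-d6 at 50 °C, with wide integrals and manual baseline correction, since automatic routines can subtract real humps. Higher recovery points to aggregation or solubility.

Incomplete dissolution is next, and is the quickest to check because black liquid hides sediment. Centrifuge the sample, then wash, dry and weigh any pellet.

Some of the mass also won't be tannin. Bark extracts often hold around 10% water, plus sugars and minerals. Dry a separate portion at 105 °C, then ash it at 550 °C, and correct your weight.

Check the calculation too. Linkages between units replace aromatic protons, so monomer proton counts underestimate tannin, and A-ring protons can exchange away in D2O or methanol-d4. Allow five times the longest T1 between scans, although a short delay usually saturates the standard and inflates the result.

If the gap remains, try phosphorus NMR after phosphitylation for hydroxyl content, or phloroglucinolysis with HPLC for cleavable condensed tannin. Until then, report 40% as the fraction observed by solution NMR, which may be well below the true tannin content.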